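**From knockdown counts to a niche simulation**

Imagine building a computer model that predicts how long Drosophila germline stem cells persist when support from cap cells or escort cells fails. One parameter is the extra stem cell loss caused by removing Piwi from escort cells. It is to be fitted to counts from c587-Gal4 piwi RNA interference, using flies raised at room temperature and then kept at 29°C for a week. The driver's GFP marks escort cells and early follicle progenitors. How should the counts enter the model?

A fitted parameter describes whichever cells actually lost the protein. Under these conditions, Piwi is essentially undetectable in both escort cells and GFP-negative cap cells of the fly germarium. An escort-only parameter would absorb any cap cell contribution and carry that error into the predictions. Rearing at 18°C and warming only adults still reduces cap cell Piwi.

Before fitting, stain Piwi in knockdown and driver-only ovaries from before and after the shift. Identify cap and escort cells by position, shape and the Gal4-independent marker PZ1444. Compare each type with itself in controls, since cap cells normally stain more weakly, and require control signal clearly above background. Include every type reduced at either time in one combined parameter.

Students often ask, "Do people know why cells without GFP get knocked down?" The cause is unsettled. The favored idea is that a little adult Gal4 suffices for interference without producing visible GFP, although depletion lingering from larval precursors is also possible. Neither explanation makes the counts specific to escort cells. Fit the combined parameter, and split it only with data from selective drivers verified by staining.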